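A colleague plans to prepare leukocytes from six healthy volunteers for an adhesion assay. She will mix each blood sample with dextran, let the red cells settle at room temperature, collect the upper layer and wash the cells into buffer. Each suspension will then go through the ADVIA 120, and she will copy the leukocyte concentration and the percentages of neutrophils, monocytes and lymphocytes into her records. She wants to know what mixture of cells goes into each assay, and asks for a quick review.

The concentration will be usable, but the percentages need another source. The ADVIA 120 tells neutrophils from monocytes by their peroxidase signal. After dextran sedimentation, however gentle, human neutrophils give a weaker signal and some fall into the monocyte gate. Her records would show too many monocytes and too few neutrophils. The cells probably release some myeloperoxidase during isolation, although the changed medium might instead weaken the staining reaction.

I would revise the plan as follows.

1. If she wants each volunteer's own differential, she should run fresh whole blood before adding dextran. That result describes the donor, and cannot stand in for the composition of the suspension.
2. She should mix the finished suspension and take its total leukocyte concentration from the analyser. A neutrophil counted as a monocyte is still counted once.
3. She should spin an aliquot of that same suspension onto a slide in a cytocentrifuge, let it dry and apply a Pappenheim stain.
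4. She should classify several hundred cells under the microscope, and more if she needs a precise figure for monocytes, which will be relatively scarce.
5. For each cell type, she should divide the number seen by the number of leukocytes classified. Multiplying this fraction by the analyser's total gives that type's concentration.

The slide is the change that matters most. Its support comes from practical use with separated fractions, without a numerical comparison against the analyser, but recognising a cell by its appearance does not rely on peroxidase.

Two shortcuts may tempt her. The neutrophils keep their position in the baso channel, which reads nuclear features, but that channel cannot separate monocytes from lymphocytes and so cannot supply her full differential. A fixed correction will not serve either, because the share of misplaced neutrophils is uncertain.

She should go ahead with the isolation, recording the total from the instrument and the percentages from the slide.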